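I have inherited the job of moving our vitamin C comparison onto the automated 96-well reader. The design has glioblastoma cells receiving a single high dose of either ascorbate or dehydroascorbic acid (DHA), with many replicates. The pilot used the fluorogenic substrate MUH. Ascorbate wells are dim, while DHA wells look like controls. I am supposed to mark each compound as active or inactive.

MUH fluorescence stands in for cell number only while esterase activity per cell holds steady. A new reader and extra replicates cannot guarantee that. DHA can leave glioblastoma wells with as little as half the control protein and nearly normal fluorescence, so "inactive" is the label I have to test. The dim ascorbate wells cannot vouch for it.

I will set up one plate for 24 hours and another for 48. Straight after the MUH read, I will wash with cold PBS, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, rinse and dry. Those wells then get 0.4% sulforhodamine B (SRB) in 1% acetic acid for 20 minutes, acetic acid rinses, drying and 10 mM Tris base. I need absorbance at 520 minus 620 nm, with each assay blank-corrected and scaled to untreated wells. I will also count cells in spare wells.

If SRB and counts drop, DHA gets marked active, whatever MUH says. The gap is not established in this plate format, so I must measure it and check that my controls fall within both linear ranges.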